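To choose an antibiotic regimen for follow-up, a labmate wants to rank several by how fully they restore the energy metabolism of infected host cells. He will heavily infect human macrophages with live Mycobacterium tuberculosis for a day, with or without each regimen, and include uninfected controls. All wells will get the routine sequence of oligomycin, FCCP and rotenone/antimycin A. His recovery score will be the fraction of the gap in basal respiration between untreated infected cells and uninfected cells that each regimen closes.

The score is anchored to the untreated infected cells, and this design will get their basal respiration wrong. In human macrophages with a heavy live tuberculosis infection, FCCP raises the oxygen consumption measured later under rotenone/antimycin A. Taking that as background makes basal respiration too low, even negative, and distorts the gap behind every score. A regimen might also shrink this inflation, in which case it would be credited with mitochondrial recovery that it had not produced.

He should plate matched wells without FCCP for every regimen and both control groups. In those wells he should measure a baseline, add oligomycin, and finish with rotenone/antimycin A. Basal respiration is then the baseline rate minus the final rate. One shared background will not do, because heavy infection lifts non-mitochondrial consumption even when FCCP is left out.

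With those basal values, recovery = (treated infected − untreated infected) / (uninfected − untreated infected). He should revise the layout now and choose the regimen only from scores calculated this way.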